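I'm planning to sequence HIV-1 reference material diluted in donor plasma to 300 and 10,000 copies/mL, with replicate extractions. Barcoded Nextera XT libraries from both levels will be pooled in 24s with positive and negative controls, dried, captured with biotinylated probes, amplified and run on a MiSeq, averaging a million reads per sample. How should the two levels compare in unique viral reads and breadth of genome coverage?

I'll start with how many genomes reach the library. The inputs differ about 33-fold. If I assume a few hundred microliters of plasma per extraction, that means roughly 100 genomes versus a few thousand, before losses in extraction, reverse transcription and tagmentation. Capture and PCR can multiply the surviving fragments, but cannot restore regions already lost.

Could the stronger libraries crowd out the weaker ones? For probe competition to matter, viral fragments would have to approach the number of matching probes. Probes are supplied in vast excess, and even at 10,000 copies/mL these libraries are overwhelmingly background, so I can dismiss that. Competition for reads is more real, since the high-level samples will take most of the viral reads. But the low-level libraries probably hold only tens to hundreds of distinct viral fragments, perhaps a thousand with good recovery. Even a few thousand viral reads would sample most of those, and this run should allow that unless enrichment is poor or the positive control is extremely strong.

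I also wonder about index misassignment during pooled PCR. At a rough rate of 1% or less, a 33-fold difference shouldn't be erased, but stray reads could pad low-level breadth, particularly after deduplication and at a one-read threshold. I'd check that against the negative controls, since identical reference material can't be distinguished by sequence.

So I expect many more unique viral reads at 10,000 copies/mL, roughly tenfold to a few tens of times more after deduplication. Those samples should give broad, often near-complete genome coverage. At 300 copies/mL, I expect HIV to be detectable but coverage to be partial and patchy, with different gaps in each extraction. That shortfall should mainly reflect scarce starting molecules, so more plasma input would help more than smaller pools or deeper sequencing.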